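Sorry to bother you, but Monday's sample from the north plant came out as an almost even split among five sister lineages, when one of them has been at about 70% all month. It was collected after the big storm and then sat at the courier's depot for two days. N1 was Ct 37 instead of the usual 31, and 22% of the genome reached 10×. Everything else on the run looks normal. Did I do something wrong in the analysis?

No, this looks like a weak sample, and it's no bother. Ct 37 means roughly 60-fold less template than usual, probably from storm dilution plus decay at the depot. With only 22% of the genome covered, most sites separating those sisters will be missing, so the software splits the share evenly. You can confirm that by checking depth at those sites.

Report it as insufficient coverage for lineage calls, leave it out of the lineage trend, and note the storm and delay. Resequencing that library won't help, so request a fresh sample, shipped cold, once flows settle. If that is also weak, check PMMoV, recovery and inhibition.

An automatic coverage cutoff, say 60% at 10×, would catch these in future. I'd expect your usual lineage back in the next good sample.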